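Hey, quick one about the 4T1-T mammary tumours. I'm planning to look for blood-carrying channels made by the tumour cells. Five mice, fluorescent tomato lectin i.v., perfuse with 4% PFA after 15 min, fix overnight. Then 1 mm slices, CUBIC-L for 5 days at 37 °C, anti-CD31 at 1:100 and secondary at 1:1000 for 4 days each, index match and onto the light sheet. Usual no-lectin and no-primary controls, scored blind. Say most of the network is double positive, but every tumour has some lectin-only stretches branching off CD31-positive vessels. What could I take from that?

The useful detail is that the lectin-only stretches branch off CD31-positive vessels. Lectin arrives through the blood, whereas antibody has to diffuse into a 1 mm slice, so poor penetration could make ordinary vessels look CD31-negative. But that would give dim cores or patches in which neighbouring vessels fade together. Your slices are delipidated, each antibody gets four days, most of the network stains, and a positive parent vessel shows that antibody reached within micrometres of the branch. Penetration is therefore an unlikely explanation for those stretches.

You could reasonably conclude that these tumours contain perfused channels without detectable CD31, connected to the host circulation. That's the pattern expected of vasculogenic mimicry, and seeing it in all five mice makes it a reproducible feature. I'd report lectin-only length as a fraction of total lectin-positive length, with the mouse as the replicate, and show the junctions in single optical planes. Describe them as consistent with tumour-formed channels, since naming the lining cells outright would take a tumour-cell label.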